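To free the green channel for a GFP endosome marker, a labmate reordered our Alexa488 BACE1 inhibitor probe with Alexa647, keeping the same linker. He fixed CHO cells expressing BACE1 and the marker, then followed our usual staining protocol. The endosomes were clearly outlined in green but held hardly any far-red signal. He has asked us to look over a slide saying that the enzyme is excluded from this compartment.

The slide may be reporting absent enzyme where there is only absent probe. Swapping dyes creates a different ligand, even with an exposed linker, and Alexa647 can leave an inhibitor a hundredfold less potent than its rhodamine counterpart. He should try Alexa568, a sulfonated rhodamine that also frees the green channel, though it can be stickier. Dye rankings may not transfer between inhibitors, so he should assay all three conjugates beside the parent, including probe-only wells. Before interpreting location, he needs fixed-cell staining that disappears after preincubation with 2 µM unlabeled inhibitor.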